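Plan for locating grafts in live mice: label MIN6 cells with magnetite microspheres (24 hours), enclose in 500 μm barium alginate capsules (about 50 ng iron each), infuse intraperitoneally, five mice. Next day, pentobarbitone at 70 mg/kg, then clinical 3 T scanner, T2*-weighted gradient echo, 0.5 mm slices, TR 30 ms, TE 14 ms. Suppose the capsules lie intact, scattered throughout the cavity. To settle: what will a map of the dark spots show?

Your capsules should carry enough iron to affect the image. As a rough dipole estimate, 50 ng of iron as magnetite shifts the phase of water 1 mm away by a couple of radians at a 14 ms echo time. In a still, uniform gel, each capsule should produce a void roughly 2 mm across. That also means neighbouring capsules will merge, so spot size and number won't translate directly into capsule counts.

The larger difficulty is what else looks dark. Your capsules lie between loops of bowel containing gas and faecal material, which produce voids and susceptibility artefacts on the same millimetre scale. The long echo time enlarges these too. Mouse bowel wall is thinner than your slices, so a capsule against the outside of a loop can look just like a bubble inside it. This would matter little for a compact graft in a solid organ, but here the competing voids occupy the very region you are searching.

Motion compounds this. Breathing and peristalsis continue under pentobarbitone, moving the gut by a capsule diameter or more during an acquisition lasting minutes. Thin slices on a clinical 3 T scanner already give limited signal, and further averaging won't remove the blurring.

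I would therefore expect your map to show a mixture of bowel gas, gut contents, motion artefacts and some capsules, with no reliable way to tell most of them apart. It will place apparent grafts where there are none and miss real ones beside the gut, even though every capsule is intact. An ungrafted mouse will probably show many similar spots.

Before relying on it, scan mice before infusion and include recipients of unlabelled capsules, bearing in mind that gut movement prevents simple subtraction. Use a small-animal coil, respiratory gating, an antiperistaltic agent and a matching short-echo or spin-echo image to outline the bowel, ideally on a dedicated animal scanner. Then check candidate spots against capsule positions at dissection.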